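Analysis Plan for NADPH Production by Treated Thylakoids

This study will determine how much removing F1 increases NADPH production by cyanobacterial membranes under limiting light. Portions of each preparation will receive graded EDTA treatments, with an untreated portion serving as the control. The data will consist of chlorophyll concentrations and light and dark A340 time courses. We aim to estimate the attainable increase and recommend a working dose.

The conventional analysis would normalize to chlorophyll and choose the start of the plateau. However, EDTA also removes phycobilisomes, so declining light capture masks much of the benefit. We will therefore compare rates only after incubating all washed membranes, including controls, with purified phycobilisomes (20 minutes, dark, room temperature) and pelleting them. Additions will start at 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll and increase until rates stabilize. We will recommend an EDTA dose that approaches reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.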